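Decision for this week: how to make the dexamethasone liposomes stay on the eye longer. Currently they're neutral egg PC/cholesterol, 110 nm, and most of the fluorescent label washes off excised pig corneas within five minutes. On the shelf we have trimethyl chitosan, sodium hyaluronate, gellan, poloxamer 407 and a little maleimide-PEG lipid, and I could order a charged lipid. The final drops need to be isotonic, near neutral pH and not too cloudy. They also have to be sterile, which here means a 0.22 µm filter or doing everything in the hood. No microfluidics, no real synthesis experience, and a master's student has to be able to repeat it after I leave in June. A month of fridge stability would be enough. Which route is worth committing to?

I'd commit to trimethyl chitosan (TMC) on mildly anionic liposomes. It stays soluble and cationic at neutral pH, binds ocular mucin, and needs only mixing. Order egg PG now, since neutral PC gives it little to grip.

1. Make egg PC/cholesterol/egg PG at about 70:20:10 molar with your usual drug input, and extrude to 100 nm. Recheck loading, since dexamethasone leaks readily on dilution and washing.
2. Use 5 to 10 mM HEPES, pH 7.0 to 7.2, with about 5% mannitol or 2.5% glycerol. These provide tonicity without the salt that encourages aggregation.
3. Add liposomes at 2 to 4 mg/mL to an equal volume of rapidly stirred TMC. Start with one quick injection and put the timing in the protocol, since dripping can let already coated vesicles bind bare ones. Screen TMC:lipid weight ratios from 0.1 to 1, and choose one just onto the zeta plateau, aiming for at least +20 mV, under 180 nm and PDI below 0.25.
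4. Filter both components at 0.22 µm and combine them in the hood, because coated particles can foul filters. Assay the final drug concentration to confirm the dose is adequate, and fill single-use vials.
5. Compare coated and uncoated liposomes on corneas under simulated tear flow. Use fresh tissue, gently handled to preserve surface mucin, and a lipid-anchored label. Measure dexamethasone too, since retained lipid doesn't guarantee retained drug.

Start the fridge study with the first good batch, checking size, pH, clarity and drug crystals weekly. Have the student make the third batch from your written protocol, and reserve one TMC lot, since quaternization varies.

If TMC aggregates in tears or barely improves retention, fall back on your existing liposomes in about 0.3 to 0.5% gellan with mannitol. It gels on contact with tear salts, and can be autoclaved separately and mixed in after cooling. Hyaluronate at 0.1 to 0.2% is easiest if a modest gain would do. I'd skip maleimide, which hydrolyzes during aqueous storage, and poloxamer, which needs around 18% and loses its gel on tear dilution.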